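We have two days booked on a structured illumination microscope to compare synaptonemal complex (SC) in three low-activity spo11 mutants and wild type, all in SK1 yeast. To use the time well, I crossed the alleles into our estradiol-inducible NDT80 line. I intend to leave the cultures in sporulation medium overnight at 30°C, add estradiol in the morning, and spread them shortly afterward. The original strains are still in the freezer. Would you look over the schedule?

Thaw the original strains. Until estradiol arrives, your inducible cells are in an ndt80 arrest, and releasing them does not undo the recombination that happened overnight. Given a long hold, some very weak spo11 alleles go from hardly any SC to some in almost all nuclei, probably by continuing to make breaks. Others stay poor. A shared schedule can thus shrink, widen or reorder the differences while wild type looks reassuringly normal, and better resolution cannot correct that.

Use isogenic homozygous diploids with native NDT80 and no other block in prophase. Keep them all at 30°C, as cooling weakens many alleles.

Before your booking, take hourly samples from 3 to 7 hours, extending the series if needed. On an ordinary fluorescence microscope, find when Red1-positive nuclei and SC peak for each strain. Prepare the real slides at that time and an hour to either side.

Label Red1 and Zip1 together. Red1 marks prophase and disappears by the first division, so it supplies the stage matching you wanted from induction. Pick at least 100 nuclei per sample without looking at Zip1. Locating them beforehand will save instrument time.

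Treat a nucleus with one Zip1 line or none as lacking SC, because polycomplexes can be elongated. Two or more lines mean partial SC, and lines across the whole nucleus mean full SC. Present (partial + full) / Red1-positive nuclei together with full / (partial + full).

The flanking samples should give the same order, and crossing over in unarrested cells at 30°C should roughly agree. Measure it on DNA or in spo13 dyads, since fully viable tetrads from severe mutants are enriched for crossovers.

The large rescue is known from long, cold arrest in a slow background, so its size in warm SK1 is uncertain. Your inducible strains can test that as a separate arm.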